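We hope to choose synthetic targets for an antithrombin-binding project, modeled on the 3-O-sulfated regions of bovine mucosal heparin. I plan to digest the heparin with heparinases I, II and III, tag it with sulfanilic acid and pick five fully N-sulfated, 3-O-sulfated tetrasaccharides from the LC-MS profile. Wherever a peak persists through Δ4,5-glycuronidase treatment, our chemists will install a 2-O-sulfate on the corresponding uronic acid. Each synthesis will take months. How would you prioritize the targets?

Prioritize by abundance, but secure the terminal sulfation before anyone starts a synthesis. Your rule could send the chemists after the wrong isomers. Among the tetrasaccharides you describe, most of those with a free 2-OH persist through glycuronidase as well. For a digest made with all three heparinases, something like half of the persistent tetrasaccharide peaks lack the group you would install.

Spend a day on Δ4,5 2-O-sulfatase. Mix 100 µL of tagged digest with 400 µL of 5 mM sodium phosphate, pH 7.0, and add 20 milliunits. After 24 hours at room temperature, compare it by LC-MS with an equally diluted, untreated sample, using conversion of ΔIs-IIsglu as proof of activity. A candidate has a terminal 2-O-sulfate when its signal moves into a product 80 Da lighter, which may coincide with an existing peak.

A candidate that neither active enzyme alters probably has a free 2-OH, so its sulfates need placing elsewhere before you draw it. Rank the assigned structures by their amounts in the untreated digest, and commission that 2-O-sulfate only where the sulfatase removes one.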